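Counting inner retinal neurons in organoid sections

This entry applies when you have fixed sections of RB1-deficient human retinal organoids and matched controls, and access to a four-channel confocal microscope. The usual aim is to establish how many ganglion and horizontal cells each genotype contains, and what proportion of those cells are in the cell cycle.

1. Stain nuclei, Ki67, one neuronal marker and one cone marker together, because dividing cone precursors also express SNCG and PROX1 and can mimic neuronal expansion.
2. Test the cone marker on controls and tumor cells, because this scheme is unbenchmarked and RXRγ labels some normal ganglion cells.
3. Classify each cell through a z-stack, because neighbors overlap. Only neuronal-marker-positive, cone-negative cells are candidates, so tally double positives separately.
4. Divide Ki67-positive candidates by all candidates. Check cycling ones for VSX2, because progenitors also accumulate.
5. Report numbers per organoid too, because tumor growth dilutes percentages.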